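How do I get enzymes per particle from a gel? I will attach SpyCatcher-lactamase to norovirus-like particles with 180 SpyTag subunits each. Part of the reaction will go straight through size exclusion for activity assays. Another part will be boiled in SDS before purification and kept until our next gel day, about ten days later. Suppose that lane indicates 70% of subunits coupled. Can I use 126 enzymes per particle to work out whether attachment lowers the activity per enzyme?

The multiplication is right, but take the percentage from a sample loaded immediately after boiling. SpyCatcher coupling to these particles reads too high once denatured samples have had prolonged storage. That is a bench finding with no published measurements behind it, and you should plan around it. Your gel tube still contains free enzyme fusion, and any conjugate it forms later is counted in the same band although it was never on your assayed particles. You would overcount enzymes, underestimate activity per enzyme, and perhaps blame attachment.

On the fresh gel, calculate f = conjugate/(conjugate + uncoupled subunit). With a general protein stain, first divide each band's intensity by its molecular mass to approximate molar amounts. Then use:

Enzymes per particle = 180 × f

Activity per enzyme = total activity/(number of particles × 180 × f)

Ten-day-old samples qualify only if they match a fresh portion and separately boiled partners, mixed and held for those ten days, produce no conjugate.

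Move your gel to the day of purification, and use that value of f when comparing attached with free enzyme.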